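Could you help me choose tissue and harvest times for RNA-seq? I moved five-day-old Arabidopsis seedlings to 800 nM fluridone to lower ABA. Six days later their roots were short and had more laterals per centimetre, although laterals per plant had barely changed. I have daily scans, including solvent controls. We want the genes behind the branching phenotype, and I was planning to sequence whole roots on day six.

Rescore the scans before choosing samples. Fluridone adds laterals to root that existed at transfer, apparently through a brief auxin rise, and suppresses them on later growth. Your steady totals could conceal both changes, and whole-root RNA would blend them.

1. Locate the transfer boundary from each root's day-zero length. In future, mark the tips and keep scanning daily.
2. At day three or four, count emerged laterals on either side of that boundary. Compare each zone with its solvent counterpart, reporting counts and lengths. Extra laterals in the older zone cannot come from a shorter denominator. Stage primordia to learn whether you are seeking initiation or emergence genes.
3. For overall density, divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral.
4. Measure auxin at 8 to 24 hours in roots alone, since shoots do not share the rise. Auxin mutants can help, though their resistance is established mainly for elongation.
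5. Add back ABA and the strigolactone analogue GR24, and put mutants of both pathways on fluridone. Failed rescue and wild-type responses would argue against either hormone being the main cause.
6. Confirm that another phytoene desaturase inhibitor reproduces the pattern, or that a resistant enzyme suppresses it.
7. Try 20 µM retinal, which can reverse branching changes in both zones. Read elongation rescue by day two, before it fades. Retinal depletion and its control of auxin breakdown remain unproven.

Then sequence the zones separately, with matched controls. Harvest older root at about 4 and 24 hours for induction, and both zones later for suppression. Growth inhibition deepens after roughly 60 hours, and tip auxin signalling falls below controls around day six, so your planned harvest would probably miss the inducing genes. Pilot these timings, because they come from one set of plate conditions.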